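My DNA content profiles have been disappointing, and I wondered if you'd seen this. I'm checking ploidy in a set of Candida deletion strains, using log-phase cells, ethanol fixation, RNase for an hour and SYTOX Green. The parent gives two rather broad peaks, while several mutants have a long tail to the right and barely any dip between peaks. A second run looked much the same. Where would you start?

I'd start by looking at the stained cells under the microscope. Clumps or unseparated cells best explain the mutants' tails, while incomplete digestion probably broadens the parent's peaks.

- If you see clusters, sonicate for 5 to 10 seconds at low power and gate singlets on fluorescence width versus area.
- If the cytoplasm glows, use 0.25 mg/ml RNase A overnight at 37°C, then 1 mg/ml proteinase K for an hour at 50°C.
- If nuclei look clean, match cell numbers, use 1 µM SYTOX Green, and run slowly on a linear scale.

Try these on the parent and your worst mutant first. If the tail persists in verified single cells, suspect real ploidy variation or a cell cycle defect, and check fresh single colonies, with sequencing depth to confirm aneuploidy.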